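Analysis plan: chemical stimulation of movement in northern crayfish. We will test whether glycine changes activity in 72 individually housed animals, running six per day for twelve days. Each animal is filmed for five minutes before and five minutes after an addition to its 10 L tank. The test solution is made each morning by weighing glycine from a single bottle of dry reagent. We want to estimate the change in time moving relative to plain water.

The stimulus for all twelve days comes from one bottle of a stable, defined compound. That determines whether daily preparation is a concern. When an odor is rinsed from a newly killed crayfish each morning, donor differences become inseparable from day differences, and every added day costs an animal. Such studies can benefit from one pooled rinse frozen in daily portions, although experience varies among labs and each batch needs checking against water.

Here there are no donors, and weighing reproduces the same concentration every morning. We will therefore prepare the solution fresh and use an ordinary blocked analysis.

1. Each day, randomly assign three animals to glycine and three to water, and randomize their testing order. Test each animal once.
2. Prepare the same concentration each morning and log the mass and volume. Draw control water from the supply used to dissolve the reagent.
3. Record the baseline, deliver 20 mL at a consistent distance from the animal, and record the second period.
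4. Have an observer who does not know the treatments score seconds moving. Exclude trials only for failed delivery or unusable video, and report all exclusions.
5. Fit a linear model of time moving after the addition, with treatment, baseline movement and testing day as predictors. Day serves as a block for shared conditions such as room temperature.
6. Inspect the residuals for unequal spread and for crowding near zero or 300 seconds. If the model fits poorly, test treatment by permuting labels within days.
7. Report the adjusted difference between glycine and water in seconds, with its 95% confidence interval, and plot the individual observations by day.

The treatment coefficient answers our question, and it needs no adjustment for the source of the stimulus.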